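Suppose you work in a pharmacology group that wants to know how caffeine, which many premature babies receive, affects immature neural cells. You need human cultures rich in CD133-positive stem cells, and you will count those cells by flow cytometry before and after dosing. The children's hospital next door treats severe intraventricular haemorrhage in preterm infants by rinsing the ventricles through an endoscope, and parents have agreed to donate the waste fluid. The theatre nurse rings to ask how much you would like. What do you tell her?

Most of you would ask for all of it. What you should ask for is the first syringe, taken before the rinsing begins, and you should let nothing else into that culture.

You might imagine that flushing knocks fresh stem cells loose. Yet rinse fluid grows into cultures in which only about a quarter of the cells carry CD133 at the third passage, while the original cerebrospinal fluid gives more than double that share. Perhaps cells shed from the torn germinal zone collect in the standing fluid and leave with it, although that explanation is untested. Pool the two, and you will probably be dosing a smaller proportion of the cells you care about.

So the surgeon puts a 50 mL syringe on the outflow channel and pulls very gently before any Ringer's solution flows. The nurse caps and labels it. You spin it without delay, at 370 × g for ten minutes. The pellet will be red, and that is fine. Resuspend it in DMEM/F12 with N2, B27, nonessential amino acids and antibiotics, adding, per millilitre, 2 micrograms of heparin, 20 nanograms of EGF, 20 of FGF2 and 10 of LIF. Plate it on Matrigel at a few densities, since the best is unknown. Give fresh medium after a day or two, when small clumps should appear, and seed later passages at 12,000 cells per square centimetre.

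Before adding caffeine, examine passage 3. Roughly six cells in ten should have CD133, depending heavily on the donor, and CD45 should be absent. Most should have SOX2, nestin and NKX2.1, with little PAX6. If your assay needs more purity, use CD133 magnetic beads now.

Bear in mind that the evidence is sparse and confined to preterm grade IV bleeds. You can test the advice by growing each donor's rinse fluid apart and staining both cultures at the same passage.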